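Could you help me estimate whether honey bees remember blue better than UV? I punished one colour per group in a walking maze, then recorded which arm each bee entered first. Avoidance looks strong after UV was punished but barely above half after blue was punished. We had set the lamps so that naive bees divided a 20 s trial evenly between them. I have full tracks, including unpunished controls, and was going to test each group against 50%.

Testing against 50% would probably exaggerate UV memory and conceal blue memory. Your lamps were balanced for time, but you scored entry. Since UV tends to hold bees longer, equalising time pushes its intensity down until only around a third go there first. Two thirds avoiding UV could then mean no learning, while half avoiding blue could be a real change.

Begin by measuring your own baseline, since that rough figure may not transfer between setups. Count the controls' first entries, then plot their arm occupancy each second, looking for an early blue lead that UV overtakes.

Check that controls saw the same lights for as long as each trained group. A few brief exposures alone can lower preference for a colour, so run new controls if they did not.

For each colour, subtract the trained fraction entering it first from the corresponding control fraction. Compare those two effects with a confidence interval, remembering that unequal baselines leave unequal room to fall.

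Before claiming better memory for either, repeat at the ratio where control first entries, fitted against log ratio, reach 0.5.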